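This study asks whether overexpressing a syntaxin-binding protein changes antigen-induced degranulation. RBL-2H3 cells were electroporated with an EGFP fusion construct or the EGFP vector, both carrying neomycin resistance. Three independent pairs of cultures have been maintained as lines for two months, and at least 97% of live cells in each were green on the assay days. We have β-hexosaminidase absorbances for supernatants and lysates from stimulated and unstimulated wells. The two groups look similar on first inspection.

A quick comparison of supernatant absorbances would confuse secretion with differences in cell number and enzyme content, so we will analyze fractional release.

We also considered whether nonexpressing cells could be hiding an effect. That happens in transient experiments, where perhaps half the cells lack the construct but still secrete, cutting the observed difference roughly in half. In that setting, 0.6 mg/ml G418 from 24 to 48 hours after electroporation can enrich the transfectants. Our cultures, however, are established lines in which virtually every cell is positive. Dilution could remove only about 3% of an effect, so we will proceed without extra enrichment or correction.

1. We will subtract the appropriate reagent blank from each reading and adjust for dilution and the fraction of each sample assayed.
2. We will calculate percent release for each well as 100 × supernatant activity / (supernatant activity + lysate activity).
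3. We will report spontaneous release for every line, expecting less than about 3%, and confirm that vector controls responded to antigen. Runs that fail these checks will be investigated before the constructs are compared.
4. We will subtract each line's spontaneous release from its stimulated release on the same day.
5. We will average replicate wells and then assay days, giving one value per line. Independently derived lines are the experimental units.
6. We will calculate the fusion-minus-vector difference within each pair and report all three differences, their mean and a 95% confidence interval based on the t distribution with two degrees of freedom.
7. We will verify by western blot that the fusion is full length and exceeds the endogenous protein level.

A narrow interval around zero will be read as evidence that this fusion has little effect under these conditions, provided a known enhancer is detectable in our assay. A wide interval will be reported as inconclusive.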